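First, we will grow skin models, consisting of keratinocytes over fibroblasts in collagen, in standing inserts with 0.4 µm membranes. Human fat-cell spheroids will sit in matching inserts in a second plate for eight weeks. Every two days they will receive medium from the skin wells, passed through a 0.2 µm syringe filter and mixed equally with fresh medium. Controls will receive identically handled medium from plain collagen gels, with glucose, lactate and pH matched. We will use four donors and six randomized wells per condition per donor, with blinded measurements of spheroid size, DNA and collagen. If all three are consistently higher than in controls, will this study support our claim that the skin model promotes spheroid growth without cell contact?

Can any skin cells reach the spheroids? The cultures occupy separate plates, and the medium passes through a 0.2 µm filter between them, which intact keratinocytes and fibroblasts cannot cross. Soluble proteins and small vesicles can pass, but their effects would still count as acting without cell contact. The filter might adsorb some active material, and mixing with fresh medium halves its concentration, yet those losses would weaken a response and so would not explain a positive one.

Could the difference simply reflect spent medium? Living skin models consume nutrients and release acid, whereas plain gels do not. However, glucose, lactate and pH are matched, and both groups get half fresh medium every two days. The control gels also account for anything leaching from the collagen or plastic. Remaining differences would arise from the skin cells' activity, and the claim does not depend on identifying a particular secreted factor.

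Would the measurements really mean growth? Size alone could rise through lipid storage, swelling or looser packing. Collagen alone could reflect matrix deposition, perhaps including some soluble collagen from the fibroblasts. Neither would explain a consistent rise in DNA, which points to more cells, and filtered DNA fragments are unlikely to accumulate enough to mimic that. More cells could reflect better survival as well as division, but larger spheroids with more DNA and matrix reasonably amount to greater tissue growth, and no specific mechanism is being claimed.

Are four donors enough? The six wells per condition improve each donor's estimate without turning four people into twenty-four. That limits how precisely the effect generalizes, but each donor provides its own comparison, and the proposed outcome is consistent increases throughout. Randomization guards against evaporation and position effects over eight weeks, while blinding protects the measurements.

That result would support the claim that the skin model promotes spheroid growth without cell contact. I am reasonably sure the design is sound, and the study should proceed as planned.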